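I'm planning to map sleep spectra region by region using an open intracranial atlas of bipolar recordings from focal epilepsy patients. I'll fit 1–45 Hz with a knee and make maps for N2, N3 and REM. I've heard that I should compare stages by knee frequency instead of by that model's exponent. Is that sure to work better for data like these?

Yes, for these data it outperforms the knee-model exponent, which is nearly unchanged across the three stages. Expect a clearly lower knee in N3, although a difference between N2 and REM has not been demonstrated.

Fit log10 P(f) = b − log10(k + f^χ) and map k^(1/χ). Then set k to zero and refit for the straight-line exponent, which separates all three and serves about equally well if you only want to tell stages apart. Make knee frequency your main map, with the two exponents as companion panels.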